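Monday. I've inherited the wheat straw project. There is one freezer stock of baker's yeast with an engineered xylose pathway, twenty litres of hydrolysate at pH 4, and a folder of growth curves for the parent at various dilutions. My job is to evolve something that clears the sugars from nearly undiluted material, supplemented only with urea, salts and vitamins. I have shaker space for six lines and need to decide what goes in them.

Xylose goes last, after hexoses and acetate, so a flat growth curve needn't mean the sugar is gone. If I use only the cheap recipe, I could spend months rewarding survivors that never reach it.

I'll give four lines 10 g/L yeast extract and leave two on salts. That split is a judgement, so I'll track xylose in both groups. Every restart will be at OD600 0.1 at most, since heavy inocula mask sensitivity.

Some well-fed descendants should still finish xylose without extract. I'll find them by screening in concentrated cheap medium, putting residual xylose and biomass ahead of lag.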